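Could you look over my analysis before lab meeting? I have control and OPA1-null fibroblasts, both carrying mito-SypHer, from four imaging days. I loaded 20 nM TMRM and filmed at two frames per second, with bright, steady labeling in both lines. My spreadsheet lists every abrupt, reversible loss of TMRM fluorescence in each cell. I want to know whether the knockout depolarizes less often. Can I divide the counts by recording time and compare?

Yes, go ahead. Counts can mislead when SypHer flashes stand in for depolarizations, because a knockout can lose the pH response while its potential keeps dropping. Your events came from TMRM, so they already measure what you are asking about.

Divide each cell's count by the minutes recorded, counting a synchronous region once and keeping cells with no events. Then compare genotypes with imaging days as replicates. Findings on OPA1 loss vary between labs, so check that your result holds across the four days.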